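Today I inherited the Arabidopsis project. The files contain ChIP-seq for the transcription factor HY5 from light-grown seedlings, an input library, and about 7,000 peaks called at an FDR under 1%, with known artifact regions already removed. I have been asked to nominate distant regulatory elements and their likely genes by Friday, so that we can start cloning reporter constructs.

My first impulse is to take everything far from a promoter, but that would concentrate the least trustworthy calls. I expect HY5 to occupy accessible DNA. Even at this FDR, a quarter or more of peaks might sit in closed chromatin, mainly at distal positions, and such peaks rarely hold up in independent ChIPs. I could waste months cloning them.

So I need a DNase map. Closely related material will do, provided it was grown in light, since dark-grown seedlings could have different chromatin. I will take each peak's strongest 250 bp, keep it only if it directly overlaps a sensitive region, and nominate elements from that set. I will save the excluded peaks, as some may be real, and count promoter and distal losses separately.

I don't know how much this helps in plants. I will request qPCR from two independent ChIPs on a dozen random sites each from kept peaks, excluded peaks, and open regions without peaks. If excluded sites often reach twofold over two averaged negative regions after input normalization, I will reconsider the map or the filter.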